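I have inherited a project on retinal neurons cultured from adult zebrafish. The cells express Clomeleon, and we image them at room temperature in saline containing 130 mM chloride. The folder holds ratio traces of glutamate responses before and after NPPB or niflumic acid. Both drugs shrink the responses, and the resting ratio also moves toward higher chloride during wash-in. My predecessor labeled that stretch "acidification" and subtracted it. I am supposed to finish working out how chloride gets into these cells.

I can't accept that subtraction yet. Acid does quench YFP, but a blocker can also depolarize a neuron and draw chloride in through whatever remains open. Passive chloride tends toward [Cl]out × 10^(Vm/59), with Vm in millivolts. In our saline, going from −70 to −60 mV moves that level from roughly 8 to 12 mM. The low-chloride and voltage measurements therefore matter most.

1. I'll get a stable baseline in tetrodotoxin and matched vehicle, add each blocker alone, and let the ratio settle, allowing three to four minutes for NPPB. I'll report that shift and measure glutamate responses from the new level.
2. I'll repeat with gluconate replacing all but about 8 mM of external chloride. If the rise vanishes, influx is supported. If it survives, I'll suspect pH or optical interference. Substitution can itself change pH, so I also want a pH indicator.
3. In current clamp, I'll test blocker, glutamate and both together. If glutamate still reaches the same voltage, weaker excitation can't explain the smaller response.
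4. I'll measure resting and chloride reversal potentials with gramicidin perforated patches, which preserve internal chloride. Passive entry needs Vm positive to reversal, and that may never happen in immature or chloride-loaded cells.
5. I'll give 20 mM potassium for one minute to see whether depolarization mimics the rise. This is only supporting evidence, because potassium also reduces extrusion by KCC2.
6. I'll score baseline, peak and recovery separately across several blockers, since none is specific. I'll include the KCC2 inhibitor DIOA, because impaired extrusion can lift the baseline and stall recovery while largely sparing the peak.

The evidence for the voltage explanation is thin, and its size in fish neurons could differ. I can test it directly by holding voltage constant during wash-in and seeing whether the rise goes away.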